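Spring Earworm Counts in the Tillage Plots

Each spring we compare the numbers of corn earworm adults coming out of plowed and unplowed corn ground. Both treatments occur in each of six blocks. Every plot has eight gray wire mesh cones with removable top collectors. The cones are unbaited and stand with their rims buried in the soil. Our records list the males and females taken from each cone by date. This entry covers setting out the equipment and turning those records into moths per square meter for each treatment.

Use the gray cones as they are. Dull mesh is a handicap in pheromone trapping, where males flying at night seem to find a trap partly by its brightness against leaves, and white cheesecloth raises the catch. These cones are sealed to the ground. Every moth counted emerges inside one and never has to locate it, so the standard emergence procedure holds.

1. Place the cones at random positions before emergence begins. Choosing promising spots would inflate the estimate, and starting late would miss the earliest adults.
2. Measure each rim's radius in meters and calculate the enclosed area as π × radius². The count represents only that patch of soil.
3. Pack earth around the rim, mend any tears and seat the collector firmly. Gaps let moths escape and predators enter, so inspect again after storms.
4. Visit every morning, checking the inner walls and soil surface as well as the collector. Some moths fail to climb, and ants quickly remove dead ones.
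5. Identify, sex and remove each moth so that none is counted twice. Enter zeros explicitly and note damaged cones, because an empty cone and a failed cone mean different things.
6. Continue through the local emergence period and until counts have stayed at zero for a couple of weeks. Tillage can alter soil temperature, so one treatment may finish later.
7. Divide each plot's seasonal total from intact cones by the area those cones enclosed. This gives emerged moths per square meter.
8. Subtract the plowed value from the unplowed value within each block, and report the mean difference with its confidence interval. Plots are the replicates because tillage was applied to whole plots. If counts are sparse, use a count model that includes block and sampled area.

Read a consistently lower value as lower emergence from that ground.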